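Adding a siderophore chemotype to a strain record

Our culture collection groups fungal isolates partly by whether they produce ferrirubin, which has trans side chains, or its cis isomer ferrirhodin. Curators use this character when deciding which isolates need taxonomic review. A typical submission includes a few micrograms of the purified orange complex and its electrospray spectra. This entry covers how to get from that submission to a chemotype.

1. Free the ligand from iron with 8-hydroxyquinoline, because spectra of the complexes look alike and could misgroup strains.
2. Fragment m/z 958.47, because this protonated ligand breaks down according to its geometry.
3. Enter ferrirubin for strong hydroxyornithine loss (130.074 Da) without acyl loss, which marks trans. A faint 828 peak is insufficient, since cis also gives one.
4. Enter ferrirhodin when repeated 112.052 Da losses dominate, because cis mainly sheds acyl groups.
5. Check ambiguous cases against standards before regrouping strains, since the rule has had little testing.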